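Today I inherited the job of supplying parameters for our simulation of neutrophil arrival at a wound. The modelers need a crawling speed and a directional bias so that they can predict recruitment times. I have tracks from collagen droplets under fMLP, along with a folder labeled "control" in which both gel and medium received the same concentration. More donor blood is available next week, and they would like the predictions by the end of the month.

My predictions will hinge on the bias, so I need to decide what counts as zero. I could subtract the control folder's outward movement, but I don't know that free fMLP was uniform there. If collagen soaked some up, those cells were also climbing a gradient. Removing half of a weak directed velocity would roughly double a travel time calculated from it.

I'll use next week's blood to repeat both conditions alongside fMLP-free droplets and droplets loaded only in the gel, all with the same frame spacing and analysis window. I'll calculate radial velocity as mean Δr/Δt, where r is distance from the center.

The modelers will get medium-only velocity minus fMLP-free velocity, with a confidence interval across donors. Before sending it, I want to see roughly zero without fMLP and inward motion with gel-only loading. The equally loaded droplets will give me stimulated speed and its rise above resting speed.

I shouldn't borrow a fixed correction, since the drift is thinly documented and could also reflect consumption or edges. I'll measure ours and, if it is outward, label the subtracted version a conservative scenario.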